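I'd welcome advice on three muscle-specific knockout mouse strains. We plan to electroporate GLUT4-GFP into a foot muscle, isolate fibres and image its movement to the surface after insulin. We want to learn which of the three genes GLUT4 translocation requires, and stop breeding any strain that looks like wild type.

Don't close a colony on GFP alone. In one 3T3-L1 adipocyte line, tagged GLUT4 largely misses knockdown effects on the native protein, despite reassuring expression, fractionation and Akt inhibitor responses. That isn't established for muscle, so check. Compare reporter results with native surface and total GLUT4 in non-electroporated knockout and control muscle. Surface antibodies LM048 and LM052 reportedly fail in cultured L6 and C2C12 myotubes, so plan an independent assay, such as membrane fractionation with immunoblotting. Keep each apparently normal strain until those native measurements are in.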